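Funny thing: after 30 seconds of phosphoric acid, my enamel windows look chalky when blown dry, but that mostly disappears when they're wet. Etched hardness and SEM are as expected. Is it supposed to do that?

Yes, that's exactly what properly etched enamel does. The acid dissolves the prisms unevenly and leaves a rough, microporous surface. When you blow it dry, the pores fill with air, whose refractive index (1.00) is far from that of enamel (about 1.62), so they scatter light and look chalky. Water (1.33) is a closer match, so most of the scattering disappears when you wet them. It's the same frosty look dentists use to confirm an etch, and with your hardness and SEM as expected, there's nothing to change.

You can use it as a quick check on each slab. Rinse for about 30 seconds, dry for five to ten seconds with oil-free air, and look for even frosting across the window. A patch that stays glossy usually means the acid missed it, often because of a bubble or stray varnish, so clean and re-etch a spare or set that slab aside.

The etched surface is fragile, so handle slabs by their edges and avoid wiping the windows, which flattens the exposed crystals. Keep the drying brief, since prolonged dehydration can crack enamel. If the next step isn't the same day, store them cold in a closed, humid container, because saliva or calcium phosphate solutions will start to alter the surface.

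Water content also affects your measurements, so keep the drying time the same for every hardness reading and photograph. Otherwise, a slightly wetter slab can look as though it has been repaired. If you plan to follow appearance through a treatment, take a dry baseline photograph now with fixed lighting and exposure, ideally with some sound enamel in the frame. The chalkiness may fade as mineral fills the pores, though hardness and SEM remain the better evidence.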